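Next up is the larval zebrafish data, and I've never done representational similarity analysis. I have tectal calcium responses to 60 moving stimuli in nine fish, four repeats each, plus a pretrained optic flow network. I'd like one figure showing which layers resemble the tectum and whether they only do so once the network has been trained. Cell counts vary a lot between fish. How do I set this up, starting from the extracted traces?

Build one 60 by 60 stimulus dissimilarity matrix per fish and per layer, then correlate them. The matrices are the same size whatever the cell count, so keep fish separate as your nine replicates.

- Average each cell's baseline-subtracted ΔF/F over the stimulus, plus a second or two for calcium decay. Z-score each cell across trials.
- Average the repeats and compute one minus the Pearson correlation between population responses for every stimulus pair. If noise dominates, use cross-validated Euclidean distance across repeats instead, with squared Euclidean distance for the network.
- Make ten untrained copies with the architecture's default initialization. Avoid shuffling the trained weights for this, since that may destroy stimulus information and exaggerate the benefit of training.
- Run the same movies through the trained network and those copies in eval mode. Average over time, drop constant units, standardize and build the matrices likewise.
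- Compare each fish with each layer using Spearman correlation on the upper triangles, excluding the diagonal.
- Correlate each fish with the mean of the other eight for a conservative noise ceiling. Do this before the network work, since it shows whether there is shared structure to explain.

Plot similarity against layer, with trained and seed-averaged untrained lines, intervals across fish, and the ceiling in grey. Test the paired differences with sign-flip permutations, correcting across layers. A reference line from a simple direction and speed model is worth adding.

Fish with fewer cells will be noisier, so check that subsampling to the smallest count preserves the pattern.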